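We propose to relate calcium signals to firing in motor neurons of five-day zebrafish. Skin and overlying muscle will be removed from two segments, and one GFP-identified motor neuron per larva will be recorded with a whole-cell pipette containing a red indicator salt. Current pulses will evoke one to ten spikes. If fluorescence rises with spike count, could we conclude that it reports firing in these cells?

The muscle removal caught my attention, because surgery can change which cells a label reaches. That matters when selectivity depends on the label finding its own way through intact anatomy. Bath-applied AM dye is such a case: an hour on skinned, intact muscle labels most local motor neurons, probably through their axons, and digging deeper risks cutting those axons and loading interneurons.

In this proposal, however, the pipette puts a membrane-impermeant indicator directly into one identified cell. No peripheral axon has to carry it, and the spikes are evoked and counted at the soma. Clearing the overlying muscle is the standard way to bring a patch electrode to the cord.

The result would support the conclusion over the range tested. I recommend carrying out the dissection and recordings as written.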